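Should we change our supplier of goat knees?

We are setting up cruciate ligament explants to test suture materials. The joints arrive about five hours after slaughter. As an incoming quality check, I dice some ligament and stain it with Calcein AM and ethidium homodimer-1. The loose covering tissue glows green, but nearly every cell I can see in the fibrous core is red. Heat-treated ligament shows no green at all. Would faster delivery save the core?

Best answer: You do not yet know that the core is dead. Tightly packed collagen may keep Calcein AM from living cells while ethidium still lights up dead nuclei. In the outer annulus of spinal discs, this can make healthy tissue seem almost entirely dead despite dicing. Your heated sample would lack green either way.

Collect one ligament immediately after slaughter and score its core and covering separately as 100 × green/(green + red). Both should be above about 85%.

If that fresh core also reads low, incubate 3–5 mm pieces for 1 hour at 37°C in serum-free, high-glucose DMEM containing 1 mg/mL Collagenase P, then stain. A large recovery of green cells points to dye access. Put delivered tissue through the same preparation before judging the supplier. If the fresh core stains well untreated, skip the enzyme and investigate transport.

These conditions were developed for bovine discs, so confirm them with live and killed goat ligament. Check too that digestion does not lower red counts in the killed pieces.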